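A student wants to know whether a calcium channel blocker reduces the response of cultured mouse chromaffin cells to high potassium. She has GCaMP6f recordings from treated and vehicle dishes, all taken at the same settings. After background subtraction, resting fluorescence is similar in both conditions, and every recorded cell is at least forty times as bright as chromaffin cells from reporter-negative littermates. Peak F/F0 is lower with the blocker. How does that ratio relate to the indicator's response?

Let resting indicator fluorescence be G and autofluorescence be A. Stimulation multiplies only G by R, so F0 = G + A and peak F = RG + A. Dividing gives

F/F0 = 1 + (R − 1) × G/(G + A).

Weak expression therefore compresses the ratio when cells are scarcely brighter than unlabeled ones. Here F0 is at least 40A, so G/(G + A) is at least 0.975 and expression effectively cancels. She should compare F/F0 between conditions as usual, and read the decrease as a smaller calcium response.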